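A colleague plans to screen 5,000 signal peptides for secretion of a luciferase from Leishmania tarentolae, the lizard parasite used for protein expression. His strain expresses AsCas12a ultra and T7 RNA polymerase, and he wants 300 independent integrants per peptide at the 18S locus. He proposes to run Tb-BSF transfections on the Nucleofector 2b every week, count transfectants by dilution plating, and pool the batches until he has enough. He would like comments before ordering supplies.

Review: The target is 1.5 million integrants, and weekly Tb-BSF batches are likely to be a slow route there. In L. mexicana with Cas12a cutting 18S, the Lonza Basic Parasite kit protocol raises transfectants per cell approximately twentyfold, to about 1%. Those numbers may not carry over to L. tarentolae, but that protocol is where he should begin.

After confirming that the crRNA-4 target and donor arms match his strain, he should run one trial cuvette. This takes 10⁸ cells in 100 µL of kit reagent, with 10 µg of linearized library and 10 µg of T7-driven crRNA-4 template in 20 µL of ultrapure water, pulsed once on X-001. He should use the kit's cuvette and keep that volume, since either could contribute to the gain.

Selective dilution plates, seeded straight after the pulse, give the efficiency as −ln(share of wells without growth) divided by cells seeded per well. He then needs 1,500,000 ÷ (10⁸ × efficiency) cuvettes, meaning two at 1% or fifteen at 0.1%. Sequencing the final pool will show which peptides are adequately represented.

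I recommend ordering the kit and sizing the build from that first cuvette.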